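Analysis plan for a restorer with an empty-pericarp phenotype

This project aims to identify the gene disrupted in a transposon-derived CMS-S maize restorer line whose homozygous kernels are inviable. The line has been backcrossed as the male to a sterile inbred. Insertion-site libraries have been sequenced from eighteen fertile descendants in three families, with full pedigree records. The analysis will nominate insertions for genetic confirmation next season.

Insertions present in at least fifteen plants will advance. Complete sharing will not be required, because transmission through pollen selects new restorers at many loci, producing fertile descendants that truly lack the original.

We provisionally assume an independent exception rate of 0.06. A strict filter would then lose the causal insertion with probability 1 − 0.94^18, about two thirds. Three absences is the smallest allowance giving binomial retention above 95%. Because the rate is uncertain, we will re-estimate it while genotyping larger families.

Absences throughout one pedigree branch will count as one possible event, even if this admits an insertion found in fewer than fifteen plants. Candidates will be ranked by concordance, and perfect matches will not displace near misses.

Fertile noncarriers will be confirmed by PCR and crossed to CMS-S reference heterozygotes. Only those giving about half defective kernels, indicating allelism, will count against a candidate.

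Linked candidates will be resolved by scoring pollen in recombinants from carriers pollinated with a normal-cytoplasm nonrestorer. Final assignment will require independent alleles that restore fertility and fail to complement the kernel defect.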